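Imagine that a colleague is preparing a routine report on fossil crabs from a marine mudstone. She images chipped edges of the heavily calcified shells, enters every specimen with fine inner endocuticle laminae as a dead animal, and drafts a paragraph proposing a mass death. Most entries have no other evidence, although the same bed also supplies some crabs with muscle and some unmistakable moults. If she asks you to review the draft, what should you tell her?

Test the criterion before claiming a mass death. Moults can retain inner laminae in one thin-shelled freshwater fossil prawn. That cannot be assumed for crabs, but it would inflate her count if it applied.

She should take three to five muscle-bearing crabs and equally many similar-sized moults from that bed, image existing breaks at matching positions by electron microscopy, and score them blind. If only moults consistently lack inner laminae, she can use lamination as support while confirming it on more specimens. Otherwise, she should leave the lamination-only entries unassigned.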